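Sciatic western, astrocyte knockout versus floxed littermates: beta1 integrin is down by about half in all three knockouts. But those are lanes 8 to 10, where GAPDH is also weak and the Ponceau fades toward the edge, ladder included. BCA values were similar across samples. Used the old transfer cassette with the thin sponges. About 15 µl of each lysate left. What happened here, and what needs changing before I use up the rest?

This looks like uneven transfer, most likely because the thin sponges left poor contact at that edge. The ladder is the giveaway, since its fading can't come from your lysates or the genotype. With all three knockouts in the bad region, the blot can't tell you whether beta1 integrin changed, and normalizing to GAPDH won't fix it because proteins of such different sizes transfer differently.

Less likely causes are trapped air or an incompletely wetted membrane, which usually leave sharper blank patches, and low buffer, if that edge sat uppermost. If you still have the gel, Coomassie stain it. Extra protein left in lanes 8 to 10 supports a transfer failure.

Before touching the samples, run a spare lysate equally across all lanes, with ladder at both ends. Use a cassette that closes snugly, new sponges and fresh filter paper. Wet the membrane fully (in methanol first if it's PVDF), roll out bubbles and submerge the whole stack. About 100 V for 90 minutes in cold Towbin buffer with 10% methanol and an ice pack is a reasonable start for this 110 to 130 kDa protein. If the Ponceau still fades sideways, check the electrodes or borrow another tank.

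Once that's even, rerun with genotypes alternating, avoiding the outermost lanes. Load 10 to 15 µg if your concentrations allow, ideally using no more than half of each lysate. A dilution series of spare nerve lysate will show how little you can get away with. Image the Ponceau before blocking and normalize to total protein. Cutting the membrane at about 70 kDa lets you probe both targets without stripping.

If the drop survives, check for recombination in the nerve before interpreting it. Sciatic nerve has no astrocytes, and some astrocyte drivers, particularly GFAP lines, also hit Schwann cells, which express plenty of beta1 integrin. Run that check with Aldh1l1-CreERT2 too, since it can act in tongue nerves, though its reach in sciatic is uncertain.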